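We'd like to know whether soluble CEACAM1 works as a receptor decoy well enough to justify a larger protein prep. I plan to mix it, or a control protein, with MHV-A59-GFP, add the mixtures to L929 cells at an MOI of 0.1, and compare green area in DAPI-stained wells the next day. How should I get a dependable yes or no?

Less green might not mean less infection, because some syncytia in these cultures lack GFP. How many is unknown. Fix near the GFP peak, around 20–24 hours, and also count syncytia from DAPI alone, as unusually tight nuclear clusters over 40 μm across. Compare dark clusters with those in equally dense uninfected wells, ideally staining for viral antigen. If they're rare, judge the decoy by GFP and nuclear counts. If they're common and infection-specific, order the larger prep only if syncytia fall along with GFP while cell number holds up.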